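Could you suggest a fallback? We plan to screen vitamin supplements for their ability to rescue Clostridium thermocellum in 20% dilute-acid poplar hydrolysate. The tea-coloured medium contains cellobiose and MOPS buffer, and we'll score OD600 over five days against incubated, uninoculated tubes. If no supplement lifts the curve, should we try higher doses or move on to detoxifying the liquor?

Both options trust a measurement made through something that absorbs light in its own right. When such an absorber changes during an experiment, the change gets booked to the thing being studied. Brain imagers meet this when a running mouse's cortex brightens without any calcium change, possibly because narrowing vessels leave less blood in the light path.

Your absorber is the hydrolysate. Losing some of its colour would lower OD while new cells raised it, so a supplement that gave a partial rescue could be thrown away.

C. thermocellum can lighten this material, even to the point of negative readings, and uninoculated tubes won't show it. Your next step should therefore be to remeasure the flat cultures. Take samples at inoculation and daily, read them against water, then centrifuge and promptly read the clear liquid at the same dilution. Subtract that from each culture's own total. Change the doses or the liquor only if this difference and washed-pellet protein both fail to rise.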